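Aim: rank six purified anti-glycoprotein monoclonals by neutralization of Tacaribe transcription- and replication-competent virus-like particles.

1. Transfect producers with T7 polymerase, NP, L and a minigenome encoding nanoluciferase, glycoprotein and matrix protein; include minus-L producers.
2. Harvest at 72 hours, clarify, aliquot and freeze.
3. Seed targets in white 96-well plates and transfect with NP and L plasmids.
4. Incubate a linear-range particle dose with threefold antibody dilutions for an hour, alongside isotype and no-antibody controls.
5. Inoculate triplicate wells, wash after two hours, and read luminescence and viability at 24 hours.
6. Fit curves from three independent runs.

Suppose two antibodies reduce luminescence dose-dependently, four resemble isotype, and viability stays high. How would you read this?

Two dose-dependent curves with high viability and a flat isotype look like specific inhibition, so I want to work out what produces the light. Targets supplied with NP and L can make new particles, and spread after antibody removal could blur potency. The 24-hour readout limits that, however, and spread still depends on initial entry. Variable target transfection should add noise without favoring particular antibodies.

The reporter concerns me more. Reading luminescence as infection assumes that the enzyme was newly made in the targets. That is easier to assume with short-lived firefly luciferase than with very bright, stable nanoluciferase. Over 72 hours, producers can release it into the medium and package it into particles or vesicles. Clarification and freezing will leave much of it active, and washing may leave enough to matter.

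The existing controls do not measure this well. Minus-L producers never amplify the minigenome, so their supernatant contains much less enzyme than the real stock. A linear dose response does not settle it either, because carried-over enzyme also scales with dose.

Antibodies against glycoprotein should not inhibit free nanoluciferase, so the two hits probably do act on particles. However, carryover could create a floor that makes complete neutralization look partial, distorts the concentration needed to halve the signal, and hides weak activity among the other four. Curves falling almost to blank would make this minor, but their depth is not stated.

I would read this, with moderate confidence, as two probable neutralizers and four without detectable activity at these concentrations. Before finalizing the ranking, I would add one control: the same inoculum on targets given NP but no L, washed and read identically. That estimates carryover plus primary transcription. If it lies far below the no-antibody signal, I would trust the ranking of the two, while a high floor would leave their potencies and the four negatives provisional.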